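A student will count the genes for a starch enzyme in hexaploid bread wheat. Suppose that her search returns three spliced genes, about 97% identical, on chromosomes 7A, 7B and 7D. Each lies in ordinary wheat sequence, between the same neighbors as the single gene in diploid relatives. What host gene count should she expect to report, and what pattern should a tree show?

Highly similar genes with similar neighbors suggest that something larger than the gene has been repeated. This can mislead when the larger unit is foreign: an endogenous DNA virus present many times contributes its host-like genes once per insertion, even spliced and intact ones. The repeated unit and its copy number therefore decide the interpretation.

For a virus to explain these genes, they would have to lie within it. Instead, each occupies the ancestral position in ordinary host sequence. The repeated unit is the chromosome, and three subgenomes account for three copies.

She should report three host homoeologs and build the tree as usual, expecting each to group with the gene from the diploid lineage closest to its subgenome's donor.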